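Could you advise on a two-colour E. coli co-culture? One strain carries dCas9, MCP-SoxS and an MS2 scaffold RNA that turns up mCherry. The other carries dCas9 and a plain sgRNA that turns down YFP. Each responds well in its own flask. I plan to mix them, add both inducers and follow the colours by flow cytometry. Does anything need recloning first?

Each cell's fluorescence reflects the guides loaded onto its own dCas9. When both guide types occupy one cell, plain sgRNA can apparently crowd out the scaffold RNA and suppress activation, even without a target. The remedy there is the same MS2 scaffold on both, since it still represses downstream. Your guides are in separate strains, so they cannot compete for dCas9. Keep your constructs, mix the cultures and gate each population. Reports of this interference are mixed, so test with a targetless sgRNA if you ever combine the guides in one strain.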